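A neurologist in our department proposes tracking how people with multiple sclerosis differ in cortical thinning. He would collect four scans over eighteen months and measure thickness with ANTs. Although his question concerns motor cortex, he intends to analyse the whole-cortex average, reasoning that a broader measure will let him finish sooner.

The eighteen-month schedule rests entirely on a benefit from averaging. In healthy older adults processed with longitudinal FreeSurfer, that benefit is slight at best, and dependable slopes take six to eight years. He needs matching patient data from ANTs to estimate slope variance, S, and rescan error variance, E, both on a percentage scale. Reliability is S/(S + E/T), where T adds up the squared deviations of scan years from their mean. He should analyse motor cortex, keeping eighteen months if its reliability reaches about 0.7 and extending follow-up if it doesn't.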